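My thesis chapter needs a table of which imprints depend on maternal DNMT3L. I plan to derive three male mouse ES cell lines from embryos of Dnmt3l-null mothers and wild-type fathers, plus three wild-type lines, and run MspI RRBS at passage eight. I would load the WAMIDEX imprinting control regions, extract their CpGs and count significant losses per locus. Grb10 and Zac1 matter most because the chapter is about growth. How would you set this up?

Move the annotation step to the end. In these cells, about half to nearly all hypomethylated CpGs at Grb10 and Zac1 lie between or just beyond the WAMIDEX intervals. Extracting the intervals first discards those hits and can make an affected locus look unchanged or poorly covered. The catalogue probably splits or truncates a continuous imprinted region.

Compare your two sets of three lines at individual CpGs across the genome. Begin by requiring at least 20 reads in all six samples, a difference of at least 25 percentage points and q ≤ 0.01.

Next, lay the hits over the catalogue with gaps and flanks in view. You are looking for adjoining CpGs that sit near 50% in wild type and drop very low in the mutants. Merge intervals where these occupy a gap, and extend an edge where they continue past it. Other affected maternal control regions are detectable with their existing coordinates.

Build the thesis table using the revised Grb10 and Zac1 intervals, with the original and new coordinates beside each count.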